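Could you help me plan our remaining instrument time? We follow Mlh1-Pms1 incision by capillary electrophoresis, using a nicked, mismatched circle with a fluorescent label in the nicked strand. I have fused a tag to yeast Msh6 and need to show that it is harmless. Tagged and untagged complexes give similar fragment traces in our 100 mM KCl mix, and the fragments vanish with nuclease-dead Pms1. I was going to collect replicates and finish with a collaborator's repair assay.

Those fragments form when Msh2-Msh6 recruits and activates Mlh1-Pms1. A tag could weaken that process as a mutation can, and 100 mM KCl can fully hide a weakness that is obvious at 140 mM. Incision and repair would still require the nuclease, so neither your control nor more replicates would expose it.

Spend the time on tagged and untagged protein at both concentrations. Set each stage's total by summing salt concentration times volume for everything pipetted, storage buffers too, and dividing by reaction volume. Stop incision at thirty minutes, and desalt the samples, since salt affects capillary injection.

Have your collaborator use the identical totals, with Exo1 low enough that repair needs Mlh1-Pms1.

For each assay and concentration, obtain (tagged − background)/(untagged − background) from a minimum of three experiments. A decline with salt means that the tagged complex is impaired.

Treat 140 mM as a lightly tested starting point, and reduce it if untagged activity slips. Before calling the tag harmless, confirm that the fusion complements an msh6 deletion.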